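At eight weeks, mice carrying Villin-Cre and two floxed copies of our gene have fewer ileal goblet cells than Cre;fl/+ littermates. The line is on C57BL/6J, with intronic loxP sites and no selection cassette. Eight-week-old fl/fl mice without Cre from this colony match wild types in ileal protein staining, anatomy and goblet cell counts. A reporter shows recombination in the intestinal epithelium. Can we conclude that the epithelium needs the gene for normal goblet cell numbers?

The Cre-negative homozygotes have normal protein and anatomy in the same tissue, at the same age and on the same background. With Cre present in both compared groups:

Observed deficit = deficit from the unrecombined allele + deficit from deletion.

The first term matters when insertions cripple a gene by themselves, which can happen despite intronic placement, cassette removal and unchanged qPCR. Here it has been measured and is negligible, so the observed deficit estimates the deletion effect. Compare Cre;fl/fl with Cre;fl/+ as usual, treating each mouse as one replicate, and report a requirement in the recombined epithelium.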